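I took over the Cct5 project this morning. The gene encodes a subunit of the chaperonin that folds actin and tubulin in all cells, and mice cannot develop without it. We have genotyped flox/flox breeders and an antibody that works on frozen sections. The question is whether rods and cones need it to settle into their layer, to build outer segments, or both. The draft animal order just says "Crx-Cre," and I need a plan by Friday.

First I must change the order to the 219-kb BAC-Crx-Cre and have the supplier confirm the construct. Otherwise we might receive the 12-kb promoter line, which also recombines in retinal pigment epithelium (RPE) and parts of the brain. Those tissues need chaperonin too. I could end up with whorled retinas in dying pups and conclude that photoreceptors need Cct5 for lamination. The BAC driver can preserve layers and growth while outer segments still fail, which is exactly the distinction I am after. Electroretinograms (ERGs) would not warn me, because they could be nearly flat either way.

When the mice arrive, I will cross them to a tdTomato reporter. I want red photoreceptors and unlabeled RPE, and I will look at bipolar cells because they express Crx too.

Next I will breed Cre-positive flox/+ mice to flox/flox mice. Assuming no linkage, one pup in four will be a knockout and one in four a Cre-negative flox/flox control. Fertile knockouts mated to flox/flox mice would raise both shares to half.

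I will establish protein loss by staining sections, since the inner retina could hide it completely on a whole-retina blot.

At postnatal day 9, I will take histology for lamination and electron micrographs of basal bodies, connecting cilia, and nascent discs. ERGs follow around day 15, with more histology around day 17. Few photoreceptor rows may survive by then, so waiting four weeks would confuse failed development with cell death.

Whorls, small pups, or misaligned teeth would send me looking for deletion outside the neural retina. Normal knockouts would make me consider compensation by a related protein. Healthy heterozygotes prove nothing about the driver, as their remaining allele can conceal stray deletion.

I should remember that this advice rests on one gene pair. RPE deletion is only a plausible cause of whorls, and Cre timing or efficiency might matter, so my own reporter sections and staining are worth the time.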